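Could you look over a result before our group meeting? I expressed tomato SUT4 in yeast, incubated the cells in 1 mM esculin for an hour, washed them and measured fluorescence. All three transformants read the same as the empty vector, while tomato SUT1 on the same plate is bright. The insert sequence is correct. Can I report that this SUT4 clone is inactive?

A functional low-affinity transporter can read exactly like the empty vector at 1 mM esculin. Uptake follows v/Vmax = S/(Km + S), where S is substrate concentration, so an illustrative Km of 8 mM gives only 11% of a maximum that may already be small. Your high-affinity SUT1 cannot validate this negative.

1. Repeat with 8 mM esculin, fully dissolved in 25 mM phosphate buffer at pH 5. Treat the empty vector identically, since background can rise too.
2. Shake the cells in 200 µL for 60 minutes at 30 °C, then pellet and wash twice.
3. Read at 367 nm excitation and 454 nm emission, and divide by OD600.
4. In parallel, add 20 mM sucrose during uptake, with glucose and sorbitol as separate controls. A partial drop, clearly larger with sucrose, supports specific transport.

These conditions come from limited work on potato SUT4, and other labs report mixed results, so check 1, 2, 4 and 8 mM with your clone. If everything stays at background, try radiolabelled sucrose before reporting inactivity.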